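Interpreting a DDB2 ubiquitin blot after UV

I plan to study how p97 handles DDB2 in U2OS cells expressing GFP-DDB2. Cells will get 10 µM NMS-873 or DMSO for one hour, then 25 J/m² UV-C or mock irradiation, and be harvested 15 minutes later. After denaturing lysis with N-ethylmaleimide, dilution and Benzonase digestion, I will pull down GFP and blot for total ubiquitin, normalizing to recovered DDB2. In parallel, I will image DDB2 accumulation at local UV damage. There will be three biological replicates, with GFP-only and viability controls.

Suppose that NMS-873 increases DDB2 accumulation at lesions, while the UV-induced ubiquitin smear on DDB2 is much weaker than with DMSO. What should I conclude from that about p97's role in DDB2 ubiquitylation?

A weaker smear alongside brighter damage spots could mean that the ubiquitylated DDB2 stayed on chromatin and went out with the pellet. With a gentle lysis I would suspect that, but denaturation and Benzonase should recover it, provided you don't clear the lysate before digestion. Denaturation and N-ethylmaleimide also make chain trimming in the tube unlikely, and normalizing to recovered DDB2 covers uneven pulldown.

The larger problem arises during the hour before irradiation. Cellular ubiquitin is divided among a small free pool, histone conjugates and chains on many other proteins. Blocking p97 strands many of those proteins before they reach the proteasome, where their ubiquitin would be recycled. Free ubiquitin can then fall, and the nucleus tends to lose its share. When UV calls for a rapid burst of conjugation, CRL4 could be bound and fully competent yet have little ubiquitin to put on DDB2, though results differ between labs on whether p97 inhibition suppresses such bursts. Such cells would probably pass your viability control.

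That also complicates the imaging. Ubiquitylation helps DDB2 leave lesions, so greater accumulation could reflect failed extraction by p97, poor ubiquitylation, or both. A simple extraction block should preserve or strengthen the smear. Your mock lanes will show whether the drug merely raised the baseline, making the UV response look smaller.

I would therefore not conclude that p97 directly promotes DDB2 ubiquitylation. I am confident the experiment cannot establish that, and moderately confident that a shortage of available ubiquitin would be the explanation. Blot the inputs from all four conditions for free ubiquitin and ubiquitylated H2A, which is sensitive to the nuclear supply. A fall with NMS-873 alone would support the indirect reading, while preservation of both would make a more specific role worth pursuing.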